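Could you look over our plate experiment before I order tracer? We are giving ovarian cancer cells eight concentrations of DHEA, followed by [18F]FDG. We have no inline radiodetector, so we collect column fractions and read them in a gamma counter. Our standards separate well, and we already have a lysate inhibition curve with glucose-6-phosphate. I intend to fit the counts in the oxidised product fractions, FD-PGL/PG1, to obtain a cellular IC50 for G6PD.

Hold off on fitting an IC50, because your curve may climb. DHEA, like G6PDi-1, can boost uptake and FD-PGL/PG1 despite inhibiting glucose-6-phosphate oxidation.

First, rerun your lysate titration using FDG-6-phosphate. Second, add separate, immunoblot-verified G6PD and H6PD knockdown wells. Third, multiply the product's share of decay-corrected counts by uptake per cell, and attribute it only to an enzyme whose knockdown reduces it. I would expect that to be G6PD, with little effect from H6PD, even if DHEA raises the signal. Results elsewhere conflict, so confirm this on a pilot plate.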